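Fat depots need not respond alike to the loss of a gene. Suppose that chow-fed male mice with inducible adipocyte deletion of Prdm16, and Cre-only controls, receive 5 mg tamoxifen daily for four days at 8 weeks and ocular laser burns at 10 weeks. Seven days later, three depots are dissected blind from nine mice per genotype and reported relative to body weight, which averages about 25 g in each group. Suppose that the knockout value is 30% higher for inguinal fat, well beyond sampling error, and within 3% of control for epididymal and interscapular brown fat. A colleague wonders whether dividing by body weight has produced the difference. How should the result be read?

The reported value is the wet mass of a dissected depot divided by the mass of the mouse, so it can rise through a heavier depot or a lighter animal. If inguinal fat were actually unchanged, a 30% rise would require the knockouts to weigh about 23% less, roughly 19 g against 25 g. Both groups average about 25 g. A smaller denominator would also raise all three ratios together, unless the other two depots happened to shrink in proportion, yet those lie within 3% of control. Nor does the depot appreciably alter its own denominator: for inguinal pads of roughly 0.3 g, the gain is about 0.09 g, under half a percent of body weight.

The numerator deserves a separate look, because a balance responds to lipid, water, stroma and any attached tissue alike. The inguinal pad has less distinct borders than the epididymal pad and contains a lymph node. However, the node weighs only a few milligrams, far short of the difference, and blind dissection should turn variable trimming into scatter without favouring a genotype. Tamoxifen can remodel fat, but both groups received it, carried Cre and underwent the laser procedure. With no effect of the deletion, the inguinal values should therefore have agreed about as closely as sampling allows, and they do not.

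The result should be read as a real, depot-selective increase of about 30% in inguinal fat mass, with no evident change in epididymal or interscapular brown fat mass at this time. Dividing by body weight did not produce it, and showing the absolute weights alongside should settle the colleague's question. The pattern fits the particular dependence of subcutaneous beige fat on Prdm16, although mass alone does not establish whether the cells have enlarged or lost their beige character.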